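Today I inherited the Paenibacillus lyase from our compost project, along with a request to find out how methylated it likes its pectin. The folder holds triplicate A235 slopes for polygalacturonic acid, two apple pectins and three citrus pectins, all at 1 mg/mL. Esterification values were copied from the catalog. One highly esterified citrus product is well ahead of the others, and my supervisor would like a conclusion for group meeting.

What else distinguishes that winning bottle? Its chains might simply be shorter. Chain length can track lyase activity more closely than methylation, and a plot against catalog values would hide that completely.

I need size-exclusion profiles for all six, calibrated with pullulan, to get number-average molecular weights. I also need real methylation values, so I will saponify each and divide moles of methanol by moles of galacturonic acid.

Triplicates still leave me with six substrates, too few to model. I could expand to about fifteen, but comparing products of similar size is quicker. Since the link with size is only correlational, and some enzymes lack it, I will also look at equally methylated products of different lengths.

The single concentration bothers me too. If methylation mostly alters Km, 1 mg/mL could be masking a preference. I will take three comparably long pectins, around 0, 55 and 80% methylated, through 0.01–2 mg/mL and fit v = Vmax·S/(Km + S). I will compare Vmax/Km, plus Km if the curves level off. Until both comparisons agree, my conclusion stays provisional.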